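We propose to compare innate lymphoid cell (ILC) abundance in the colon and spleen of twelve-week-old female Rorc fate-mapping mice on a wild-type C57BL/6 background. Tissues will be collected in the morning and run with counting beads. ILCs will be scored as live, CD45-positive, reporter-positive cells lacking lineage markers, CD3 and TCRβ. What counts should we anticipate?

Review: The counts rest on a marker combination being exclusive to one cell type. Markers are often shared with populations that nobody examined when the rule was adopted, and these swell the total. CD4, for example, is absent from mouse B cells but present on most marginal zone B cells in rat spleen, so a borrowed panel counts them as T cells.

Here the extra population is αβ T cells, which also carry the reporter and can dim both CD3 and TCRβ. Anticipate counts roughly two to five times too high. Since the excess varies by tissue, even the colon-to-spleen ratio may mislead.

Apparent T cells can account for about 40–80% of this gate despite both exclusions. Please add CD5, which they retain, in a separate channel. Measure the CD5-positive fraction, f, in each tissue of each mouse, using a fluorescence-minus-one control to place the boundary. Multiply each apparent count by (1 − f), and show the CD5 plots alongside the results.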